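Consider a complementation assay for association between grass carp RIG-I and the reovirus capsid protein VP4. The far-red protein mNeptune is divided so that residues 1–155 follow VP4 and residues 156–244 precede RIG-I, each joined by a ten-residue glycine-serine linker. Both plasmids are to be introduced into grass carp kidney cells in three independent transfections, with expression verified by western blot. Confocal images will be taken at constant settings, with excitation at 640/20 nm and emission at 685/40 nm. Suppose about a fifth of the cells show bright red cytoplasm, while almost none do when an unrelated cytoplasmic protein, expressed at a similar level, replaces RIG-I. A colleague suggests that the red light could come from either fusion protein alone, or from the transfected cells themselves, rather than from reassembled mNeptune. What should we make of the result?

Start with how much light each of your colleague's candidates could supply. The chromophore forms from three residues in the mid-60s, and it needs the surrounding eleven-stranded barrel to mature and fluoresce. Your RIG-I fusion carries 89 residues of mNeptune and none of those three, so it cannot emit. The VP4 fusion has them but lacks roughly a third of the protein, so it should be essentially dark. It is also present in your control, where almost no cells light up.

Cellular autofluorescence comes mostly from NADH and flavins, which absorb negligibly at 630–650 nm. Your excitation is on the red shoulder of mNeptune, which peaks near 600 nm, so you get perhaps a fifth of peak excitation as a rough estimate. That costs signal, but the background there is very low. The control cells also had the same transfection and a similar protein load. RIG-I would have to raise far-red autofluorescence specifically, by something like tenfold, to mimic bright cytoplasm, which is implausible.

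The more realistic background is chance reassembly. Overexpressed fusions may reach roughly micromolar levels, and the rejoined barrel is effectively irreversible, so random encounters can accumulate over a day or two. But your unrelated protein has the same compartment, concentration and time, and gives almost nothing. A fifth of cells is also reasonable, since only some will take up both plasmids and express enough to see.

I would read the red signal as reassembled mNeptune and as good evidence that VP4 and RIG-I associate in these cells. Single-plasmid wells would be an easy addition for the figure, but they should be dark, and the conclusion doesn't wait on them. The assay shows proximity within roughly ten nanometres under overexpression, so report it as association, without claiming direct contact or an affinity.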